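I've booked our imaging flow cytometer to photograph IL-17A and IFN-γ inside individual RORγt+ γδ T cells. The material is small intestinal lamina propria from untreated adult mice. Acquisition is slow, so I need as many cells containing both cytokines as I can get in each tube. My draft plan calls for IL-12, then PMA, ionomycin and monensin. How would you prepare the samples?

Swap IL-12 for IL-23. Whatever instrument you use, IL-12 induces fewer of the dual-positive cells you want to photograph, and PMA/ionomycin by itself induces scarcely any. Start with 3 hours in complete medium containing 40 ng/mL mouse IL-23 at 37°C, free of monensin. Then spike in PMA to 50 ng/mL, ionomycin to 750 ng/mL and GolgiStop to 1 µL/mL. Harvest for staining 3.5 hours later. This preference has had little testing, so confirm the gain before your session against one tube primed with 20 ng/mL IL-12.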